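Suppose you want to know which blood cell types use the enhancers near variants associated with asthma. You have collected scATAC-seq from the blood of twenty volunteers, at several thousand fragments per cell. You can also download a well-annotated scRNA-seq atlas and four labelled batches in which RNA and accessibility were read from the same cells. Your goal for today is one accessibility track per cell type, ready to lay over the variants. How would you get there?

Most people would carry the atlas labels through the paired cells, called the bridge, using peaks. After all, the question concerns enhancers, and a bridge needs no features shared between RNA and ATAC. But every mislabelled cell puts its reads into the wrong track, and peaks can mislabel more cells than gene activity scores do. The likely reason is that each cell misses most peaks, so summing by gene sheds more noise than signal.

First, then, and most importantly, count fragments across each gene body and the 2 kb upstream. Call this matrix Z. Give the bridge and your volunteers the same gene definitions and normalization.

Second, write the atlas's K labels as a matrix Y, with +1 for a cell's own type and −1 elsewhere. Fit Y ≈ X_ref B by partial least squares on normalized RNA. Begin with K components and tune by cross-validation.

Third, calculate X_bridge B and rescale it so that scores are comparable across types. Leave these scores, S, continuous.

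Fourth, fit another partial least squares model, S ≈ Z_bridge C.

Fifth, rescale Z_query C and give each volunteer's cell its top-scoring type. If you want to cluster the scores, it usually helps to zero the negatives.

Sixth, test the choice, because the evidence comes from one healthy tissue, is strongest for broad types, and does not prove the sparsity explanation. Map atlas and multiome labels to common categories. Let each batch be the bridge and predict the other three from ATAC alone, once with genes and once with peaks. Average the per-type misclassification rates, and use that figure to choose both input and normalization. Peaks might win with deeper data or enhancer-defined states.

Finally, pool fragments by assigned type, call peaks, and overlay your variants. Here you do need peaks, because you are now asking about individual enhancers.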